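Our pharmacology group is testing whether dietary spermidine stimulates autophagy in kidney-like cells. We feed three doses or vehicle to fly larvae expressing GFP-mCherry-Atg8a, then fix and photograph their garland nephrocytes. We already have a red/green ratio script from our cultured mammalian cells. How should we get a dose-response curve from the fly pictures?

Build the curve from green fluorescence alone, and expect an effective inducer to push it downward. Reporter turnover in garland nephrocytes is apparently too fast to leave big, countable vesicles. Your script would also depend on an irregular red signal, which may include aggregates of cleaved mCherry.

Trace each cell at a comparable depth, take its mean GFP intensity and subtract background. Pick cells by the same rule throughout and reduce them to one average per animal. Then plot the following against dose, with animals as replicates:

Relative GFP = animal average / mean of vehicle-fed animals.

Support for this index comes from a few genetic manipulations, and other groups have had mixed results. Test it in your hands with Tor RNAi, which should reduce fluorescence, and Atg5 RNAi, which should increase it. Use those samples to fix your exposure too.

A compound could also dim cells by slowing translation or enlarging them. At an active dose, check that plain GFP is unaffected and that Atg5 knockdown restores the reporter signal.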